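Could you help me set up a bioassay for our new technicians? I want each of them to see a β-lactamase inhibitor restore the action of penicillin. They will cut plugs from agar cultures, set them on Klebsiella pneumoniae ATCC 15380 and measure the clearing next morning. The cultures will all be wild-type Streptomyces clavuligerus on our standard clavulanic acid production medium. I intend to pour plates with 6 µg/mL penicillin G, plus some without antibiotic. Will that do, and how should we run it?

Yes, those plates will do. The dose becomes a concern when you are deciding whether an unfamiliar isolate is inactive. Soy agar plugs of Streptomyces pratensis, for example, give zones mainly at 60 µg/mL, so unknowns should be tried at 0, 6 and 60 before being called negative. Your cultures are all wild-type S. clavuligerus, however, and 6 µg/mL is adequate to detect its clavulanic acid.

1. Grow the producer for your usual production period. Keep an uninoculated plate of the same medium for blank plugs.
2. Prepare one batch of assay agar and cool it to about 50 °C. Add freshly prepared penicillin G to half, to give 6 µg/mL, and leave the rest without antibiotic.
3. Inoculate both sets evenly from the same Klebsiella suspension, following your laboratory's containment rules for that organism.
4. Have each technician cut two equal plugs from one culture with a sterile borer and put one on each kind of plate.
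5. Add a sterile medium plug to every plate, well away from the culture plug.
6. Incubate the plates together overnight under your normal conditions for the indicator.
7. Check that the lawns are even and that the blank plugs have no zones. Repeat any plate that fails either check.
8. Measure each zone in two directions and record the mean diameter.

Expect clearing around the producer on the penicillin plate. If there is none on the plain plate, the technicians have shown that the effect needs both the plug and the antibiotic. Any clearing on the plain plate indicates antibacterial activity from the plug itself, which should be recorded separately because it can mask an inhibitor.

Go ahead and pour the two sets as you planned.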